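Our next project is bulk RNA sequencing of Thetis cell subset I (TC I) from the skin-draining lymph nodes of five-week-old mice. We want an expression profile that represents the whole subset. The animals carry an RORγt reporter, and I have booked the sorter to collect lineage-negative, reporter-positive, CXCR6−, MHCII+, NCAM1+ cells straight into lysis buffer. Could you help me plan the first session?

Make the first session a pilot that also collects reporter-negative cells. TC I are the weakest RORγt expressers among Thetis cells, so your sort could yield a profile of only their brighter members. In two-week-old mesenteric nodes, a reporter requirement costs up to about half the subset, and fate mapping restores little of that loss. Neither that proportion nor the alternative gate is established for your age and site.

1. Gate live CD45+ singlets that are lineage-negative and CXCR6−.
2. Take MHCII-high cells regardless of RORγt, using the position of reporter-positive TC I as a guide.
3. Define NCAM1+ cells with a fluorescence-minus-one control.
4. Sort both reporter fractions from that gate, placing the dividing line with a mouse that lacks the reporter, and record their proportions.
5. Sequence them, preferably as single cells, to check that the negative fraction has a TC I identity. AIRE expression is supportive, although TC III express it too.

If the identity holds, collect the entire NCAM1+ gate for your bulk libraries. If other cell types appear, refine the gate first.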